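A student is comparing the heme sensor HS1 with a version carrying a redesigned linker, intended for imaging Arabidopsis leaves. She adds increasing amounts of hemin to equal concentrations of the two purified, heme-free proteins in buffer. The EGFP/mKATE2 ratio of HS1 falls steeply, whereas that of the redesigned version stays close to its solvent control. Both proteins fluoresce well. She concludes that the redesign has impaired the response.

**1. When would a flat hemin response say little about a sensor?**

It would say little if hemin had to enter intact leaf tissue. Soaking discs without surfactant can leave even a cytosolic sensor unchanged, probably through poor uptake. Experience varies among labs, so check this in your own leaves by also raising heme with 5-aminolevulinic acid and lowering it with gabaculine. These act on the cytosolic, plastid and mitochondrial readings, but hardly on the nuclear one.

**2. Does that concern weaken her conclusion?**

No, it does not. Her proteins are purified, so hemin reaches them directly. They began without heme, which excludes prior saturation, and the HS1 response shows that the hemin stock works. The redesign responds poorly over the range tested.

**3. How should she finish the analysis?**

She should subtract matched buffer blanks, divide EGFP by mKATE2, normalize to the solvent control and plot against hemin concentration. After confirming the result with a second protein preparation, she can set the redesign aside.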